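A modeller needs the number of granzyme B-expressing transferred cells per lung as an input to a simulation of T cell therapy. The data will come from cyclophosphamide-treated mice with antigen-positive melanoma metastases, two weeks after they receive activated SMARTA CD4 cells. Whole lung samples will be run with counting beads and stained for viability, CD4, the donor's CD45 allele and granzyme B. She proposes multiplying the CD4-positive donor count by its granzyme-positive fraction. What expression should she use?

Start from which cells reach the count. Let the lung hold N donors, all bearing the donor CD45 allele, of which a fraction f lack CD4. Let p and q be the granzyme-positive fractions among CD4-positive and CD4-negative donors. The required number is

G = N(1 − f)p + Nfq.

A CD4 gate admits only N(1 − f) cells, so her product is just the first term. In this system f is large, and at two weeks q exceeds p. She would therefore miss an even greater share of granzyme-expressing cells than of donors overall. The algebra holds whether those cells arise by losing CD4 or by outgrowth, which remains unsettled.

Neither f nor q can be measured inside a CD4 gate. Obtain N from all live cells with the donor allele, setting the boundary on untransferred mice and scaling by the beads. Then split unstimulated samples by CD4 to obtain f, p and q.

Granzyme expression does not establish tumour killing. She should enter G as cells with cytotoxic potential and report both terms.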